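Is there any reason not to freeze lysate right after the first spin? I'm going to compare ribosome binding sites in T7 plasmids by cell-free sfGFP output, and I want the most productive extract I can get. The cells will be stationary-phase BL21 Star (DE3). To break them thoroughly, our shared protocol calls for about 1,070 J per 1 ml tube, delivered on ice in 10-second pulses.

Yes, at that energy there is. Freezing immediately is standard for T7 work in BL21 Star, but 1,070 J/ml over-sonicates the suspension, and the resulting extract makes more protein if it first gets a run-off incubation. This is true of stationary-phase cells as well as exponential ones.

If you follow the shared protocol, finish it this way:

1. Clarify the lysate as usual and move the supernatant to a clean tube.
2. Incubate it at 37°C for 1 hour.
3. Centrifuge it at 12,000 RCF for 10 minutes at 4°C.
4. Collect the supernatant without disturbing any pellet, then aliquot and freeze it.

Expect better yield, although it remains an open question whether you get back all that was lost. The simpler route is to stop sonicating at about 540 J/ml and skip run-off. Among directly frozen extracts, that energy outperforms both 270 and 1,070 J/ml. Keep your 1 ml volume, since the same figures may not carry over to bigger tubes.

Why would warming help a lysate that has already had too much energy put into it? The cause isn't known. One possibility is that heavy sonication frees mRNA, genomic DNA and debris that interfere with expression, and run-off breaks them down or removes them. It could also be that the second spin does all the work by pelleting debris or aggregated protein. Doing both steps covers you either way. To see whether you need the hour, split one clarified lysate into directly frozen, spin-only and full run-off portions, and drop the incubation if the spin alone gives the same gain.

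For your comparison, make one pooled batch at about 540 J/ml and freeze it directly. If you have to stay with the shared 1,070 J setting, do the full run-off before freezing.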